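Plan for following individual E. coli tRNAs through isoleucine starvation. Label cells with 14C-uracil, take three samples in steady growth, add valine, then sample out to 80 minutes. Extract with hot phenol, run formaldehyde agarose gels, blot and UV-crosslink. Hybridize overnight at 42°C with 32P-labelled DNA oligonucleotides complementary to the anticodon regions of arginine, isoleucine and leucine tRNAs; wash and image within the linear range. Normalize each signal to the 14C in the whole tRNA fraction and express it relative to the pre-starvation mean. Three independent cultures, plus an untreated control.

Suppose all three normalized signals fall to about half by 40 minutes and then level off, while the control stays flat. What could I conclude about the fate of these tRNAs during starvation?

Let's write down the ratio: probe signal divided by bulk tRNA label. Uniform degradation would lower both and leave it flat. A real halving requires these three tRNAs to be depleted relative to the rest, although two belong to amino acids we aren't deliberately withholding. Dilution by new labelled tRNA is unlikely to supply that, since the stringent response curtails synthesis.

Now we look at the probes. They cover heavily modified anticodon regions, where groups such as m1G37 and t6A37 disrupt pairing, and formaldehyde doesn't remove them. Growing cells contain young, undermodified tRNA that may bind much better. During starvation, that pool matures without being replenished, so signal can fall and level off with no molecules lost. The growing control would stay flat.

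Is that enough? If roughly 5 to 10% starts undermodified, it must bind about 10 to 20 times better to explain a halving. That is plausible for short probes crossing pairing-blocking modifications, though it will vary among tRNAs.

We can conclude only that hybridizable signal per bulk tRNA halved, and maturation is likelier than selective destruction of all three. We should reprobe sparsely modified regions and follow prelabelled tRNA per culture volume after a chase, with recovery controls, before claiming degradation.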